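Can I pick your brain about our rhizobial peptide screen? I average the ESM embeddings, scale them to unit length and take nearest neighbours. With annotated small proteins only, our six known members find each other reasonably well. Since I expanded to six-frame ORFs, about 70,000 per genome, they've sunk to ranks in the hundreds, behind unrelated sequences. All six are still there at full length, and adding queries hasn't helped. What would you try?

I'd first drop the unit-length scaling and rank by Manhattan or Euclidean distance on the original averaged vectors. After scaling, Euclidean gives exactly the cosine ranking, which can bury short, divergent relatives among thousands of spurious ORFs, possibly because vector length helps tell them apart. This doesn't hold for every model or family, so check it on your six.

ESM vectors also share a large component, so try centring as an alternative. Subtract the mean of the expanded set and divide each dimension by its standard deviation, treating the queries identically. If necessary, try removing the top few principal components too.

Next, shrink the background. Require an ATG, GTG or TTG start and a plausible length, collapse nested starts, and set aside ORFs lying mostly within confidently annotated genes. Check that all six survive. Also confirm that their sequences exactly match the annotated versions, since stop-to-stop extraction can add upstream residues that shift the average.

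Test these changes separately, holding out each known member and recording its rank genome-wide. If unscaled distances or centring rescue them, the problem was the geometry, whereas improvement only after filtering points to the spurious ORFs. If the remaining hits just share length or hydrophobicity, try a strongly regularised logistic regression against length-matched background ORFs, or pool only the mature region if there's a leader.

Should they still rank in the hundreds, build a profile HMM from the six and prioritise hits by ribosome binding site, gene neighbourhood and conservation across strains. More queries are unlikely to help until the metric and background are sorted out.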